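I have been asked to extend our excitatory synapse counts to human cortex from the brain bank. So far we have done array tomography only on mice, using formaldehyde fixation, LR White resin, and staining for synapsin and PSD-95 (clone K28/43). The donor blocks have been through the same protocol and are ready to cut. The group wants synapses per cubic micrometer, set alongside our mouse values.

A quick count would report massive synapse loss that the antibody itself had created. K28/43 can lose nearly all specific labeling in autopsy cortex, even with identical processing. PSD-95 is still there, because other clones from the same immunization detect it.

So I need to choose the antibody again, on these blocks. I will start with K28/77, add K28/74 and K28/37, and titrate each on serial 70 nm sections from several donors. Synapsin and an independent PSD-95 antibody will be my references. Real puncta should usually persist through two or more sections, sit beside synapsin and stay out of nuclei. I must also exclude autofluorescent lipofuscin.

I will rank the clones by reference-defined synapses detected per volume and by the fraction of their puncta that are synaptic. The winner goes on the mice too.

The autopsy evidence is only qualitative, so I have no correction factor and no assurance that a working clone finds every synapse. If the human density comes out low, I will reproduce it with a second clone before interpreting it.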